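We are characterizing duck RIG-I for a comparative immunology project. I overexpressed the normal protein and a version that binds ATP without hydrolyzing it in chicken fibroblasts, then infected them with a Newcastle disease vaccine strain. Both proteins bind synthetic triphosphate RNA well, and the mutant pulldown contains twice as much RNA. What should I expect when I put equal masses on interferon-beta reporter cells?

The usual first estimate is half the activity, since both proteins bind the pure ligand. Inside cells, however, a sensor that cannot release host duplexes can fill up with them in place of viral RNA. Plan for the mutant's RNA to be almost inactive.

This expectation comes from human RIG-I, so test it for duck. Read the mutant's background-subtracted signal against a dilution series of wild-type RNA, then multiply that relative activity by the mutant-to-wild-type RNA yield per recovered protein. Dilution alone gives about one. A far smaller product means stimulatory RNA was lost.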